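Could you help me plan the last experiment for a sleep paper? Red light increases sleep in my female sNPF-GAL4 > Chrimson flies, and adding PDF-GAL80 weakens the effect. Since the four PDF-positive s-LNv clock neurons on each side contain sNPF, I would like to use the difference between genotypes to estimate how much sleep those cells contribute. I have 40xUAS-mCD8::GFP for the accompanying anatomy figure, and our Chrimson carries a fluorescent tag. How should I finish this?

Your subtraction measures an s-LNv contribution only if the driver puts working Chrimson in those cells. However, sNPF-GAL4 rarely labels them detectably, even with antibody-stained 40xUAS-mCD8::GFP, because a driver can miss part of its gene's pattern. Expect about zero s-LNvs and dorsolateral clock neurons (LNds) per hemisphere in females, and under 0.5 of each in males, rather than four and two. The evidence is thin and concerns one line, so check your stock first.

1. Prepare about ten brains per sex with the GFP reporter, and a separate set with tagged Chrimson. Counts from one construct or sex cannot stand in for another.
2. Fix around ZT20 and stain for Timeless, PDF and the tag. Identify the clock cells before viewing the tag channel, then score each one.
3. Confirm mushroom body labeling, which shows that the cross and staining worked.
4. Calculate r, the positive s-LNvs per hemisphere, and f, the countable fraction of hemispheres. Finding k positive cells takes about k/(2rf) brains.
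5. If n brains contain no positives, report the 95% upper limit on the fraction of brains with labeling, 1 − 0.05^(1/n). For ten brains, that is 26%. Also list animals, hemispheres, identified cells and positive cells.
6. Test PDF-GAL80 against PDF-GAL4. Dark s-LNvs in your current genotype say little about repression if they were already dark without it.
7. Compare expression with and without GAL80 throughout the brain and nerve cord. Any other neurons targeted by both driver and repressor could explain the weaker response.
8. If s-LNv labeling is near zero, repeat the activation with a driver verified in those cells. An sNPF knock-in may do better, but needs its own counts.

Undetectable Chrimson could still be functional, so the s-LNvs remain possible contributors. For now, describe the difference as the PDF-GAL80-sensitive part of the response, without assigning it to them.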